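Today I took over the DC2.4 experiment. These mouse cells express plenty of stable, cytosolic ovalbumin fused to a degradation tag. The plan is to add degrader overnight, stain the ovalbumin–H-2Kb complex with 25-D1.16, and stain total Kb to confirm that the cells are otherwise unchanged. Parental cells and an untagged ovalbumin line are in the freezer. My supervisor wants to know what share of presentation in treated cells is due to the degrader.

The Kb check needs rethinking first. It assumes that one epitope merely displaces others. But Kb needs peptide for efficient export and stability, and supply seems to be limiting. Emptying a large ovalbumin pool could raise total Kb, so a successful experiment might fail this check.

H-2Db is the better control because it doesn't present this epitope. I'll thaw both spare lines, treat all three with degrader or vehicle, and measure ovalbumin, the complex, Kb and Db. Kb rising alone, in the tagged line alone, would support extra peptide supply. Any parental increase would point to the drug acting independently of antigen.

Overnight could also miss the peak, so I'll collect at 0.5, 1, 2, 4, 8 and 24 hours.

At each time I'll subtract stained parental fluorescence from the 25-D1.16 values. The share is then 100 × (1 − untreated/treated). I won't divide by Kb, since that would cancel part of the induction. Kb gets its own plot. Its rise has only been shown in one macrophage line, so I can't assume a size for it here.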